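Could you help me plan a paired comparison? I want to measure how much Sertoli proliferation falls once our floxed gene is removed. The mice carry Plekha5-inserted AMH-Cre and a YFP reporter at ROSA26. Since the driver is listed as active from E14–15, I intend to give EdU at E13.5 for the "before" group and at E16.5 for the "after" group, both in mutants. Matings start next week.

Establish when your protein disappears before calling any stage "before." Listed dates mean only that deletion has occurred by then. This driver can switch on YFP throughout the Sertoli population by E12.5, and protein can be gone by E13.5, so both groups might already be deficient, hiding the effect.

Timing is inconsistent across labs, so test yours. Costain YFP, the target and a Sertoli marker daily from E11.5 to E14.5, sexing the youngest embryos by PCR. Even E11.5 needs verifying as negative. Schedule EdU around the observed loss, comparing each stage with age-matched Cre-positive, target-wild-type controls.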